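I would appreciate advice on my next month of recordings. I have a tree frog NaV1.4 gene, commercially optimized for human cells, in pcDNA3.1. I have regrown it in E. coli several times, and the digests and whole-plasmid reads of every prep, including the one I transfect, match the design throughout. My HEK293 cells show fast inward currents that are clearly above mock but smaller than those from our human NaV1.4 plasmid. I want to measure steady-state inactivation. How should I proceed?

Keep your construct and start recording. Some sodium channel genes delete or rearrange in bacteria even after commercial optimization, and those may need rebuilding with synonymous DNA as far from the native sequence as possible. The warning sign is independent clones with wrong digests or missing sequence. Your plasmid remains correct through repeated growth, including the batch that goes into your cells, so rebuilding would address a problem you do not have.

An intact frog channel can simply express less well than the human one in these cells. Use a fluorescent marker to find transfected cells, keep mock controls, and adjust the DNA amount if you need more signal. Accept cells with good seals, low leak and currents well above background.

Apply a series of conditioning voltages, each followed by the same test pulse. Normalize each peak to that cell's maximum, and fit a Boltzmann curve to obtain the midpoint and slope. Record at a consistent time after break-in, and continue your routine sequencing of new preps.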